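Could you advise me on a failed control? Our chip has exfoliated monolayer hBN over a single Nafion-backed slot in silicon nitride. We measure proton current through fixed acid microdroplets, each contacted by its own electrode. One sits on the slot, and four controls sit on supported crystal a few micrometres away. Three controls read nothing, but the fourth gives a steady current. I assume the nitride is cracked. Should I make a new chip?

Keep the chip for now. A wrinkle under that droplet could carry protons beneath the hBN to the slot, probably through trapped water, with the nitride intact.

Note the droplet footprints, remove the liquid, and map height and adhesion by atomic force microscopy all the way to the slot. Look for a connecting ridge a few nanometres high. Evidence for such channels is limited, so test fresh droplets on and beside it. Current only on the ridge supports real transport. Use flat sites as controls, and investigate cracks if nothing connects.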